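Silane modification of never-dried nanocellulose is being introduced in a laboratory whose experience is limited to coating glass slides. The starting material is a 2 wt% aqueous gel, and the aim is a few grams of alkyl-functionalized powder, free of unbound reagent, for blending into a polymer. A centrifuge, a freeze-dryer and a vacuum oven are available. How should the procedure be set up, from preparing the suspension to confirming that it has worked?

Adsorb the silane from ethanol and water, dry and cure, and only then wash. Unlike glass, cellulose holds little silane before heating, so early rinsing removes most of it.

Disperse 150 g of gel (3 g dry) in 450 mL of ethanol with a high-shear mixer. In a fume hood, hydrolyse 1.5 g of octyltrimethoxysilane for an hour in 50 mL of 90:10 ethanol and water, adjusted to pH 4 with acetic acid. Add it slowly and stir for two to four hours at room temperature. Prepare a silane-free control alongside.

Centrifuge at about 10,000 g for 15 minutes, redisperse the pellet in water and evaporate the remaining ethanol, which would cause melting in the freeze-dryer. Freeze-dry in thin layers, since oven-drying wet gel produces hard lumps, then cure under vacuum at 110 °C for two hours. Wash with ethanol three times, or until the evaporated washings leave no residue, vacuum-dry at 50 °C and mill briefly.

Success means a water contact angle on a pressed pellet well above the control's, ideally over 90°, and a silicon content that survives further extraction. Infrared is less helpful because cellulose masks the siloxane bands. If uptake is low, double the silane or switch to methyltrimethoxysilane, which can be hydrolysed in acidified water and freeze-dried directly with the gel.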